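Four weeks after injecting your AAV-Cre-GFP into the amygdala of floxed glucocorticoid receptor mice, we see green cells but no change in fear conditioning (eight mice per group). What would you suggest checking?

First check that the receptor is gone, since GFP shows only transduction. Co-stain for glucocorticoid receptor and count receptor-negative green neurons against GFP-only controls. Four weeks is usually enough, so if protein persists, confirm homozygosity and test recombination by PCR on tissue punches.

Next, map bilateral coverage blind to behavior. Central and basolateral deletions can have different effects, and partial hits dilute either. Adjust coordinates or volume if needed, and check NeuN for Cre toxicity.

If deletion and placement are good, consider the assay. Strong training can mask effects, so try one to three shocks around 0.4 to 0.5 mA, testing context, cue and extinction separately. Eight per group detects only large effects, so plan on about 15 before accepting a negative result.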